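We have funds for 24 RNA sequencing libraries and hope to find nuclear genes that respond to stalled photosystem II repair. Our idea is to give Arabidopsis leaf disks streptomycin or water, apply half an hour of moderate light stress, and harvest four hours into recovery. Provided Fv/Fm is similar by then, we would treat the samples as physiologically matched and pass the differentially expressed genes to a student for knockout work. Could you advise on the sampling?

Set aside disks for pigment analysis, because similar Fv/Fm will not make these samples matched. In detached Arabidopsis leaves, streptomycin slows zeaxanthin epoxidation after moderate light stress while Fv/Fm tracks the controls. Your expression contrast would include a xanthophyll difference as well as blocked repair.

Take parallel disks from both treatments before the light, at its end, midway through recovery and at the RNA harvest. Darken them for 5 min, read Fv/Fm and freeze in liquid nitrogen. Run centrifuged, filtered acetone extracts on reversed-phase HPLC, and calculate the de-epoxidation state as 100 × (Z + 0.5A)/(V + A + Z), using zeaxanthin, antheraxanthin and violaxanthin. The cause of the slowing is unknown, so you cannot assume it is simply a consequence of stalled repair. A lincomycin group with its own pigment series is worth trying for drug specificity, though it is not established as free of the effect.

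Expect roughly ten percentage points more de-epoxidation with streptomycin at harvest. With that excess present, give the student the list as streptomycin-responsive genes, with zeaxanthin retention recorded as a confound.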